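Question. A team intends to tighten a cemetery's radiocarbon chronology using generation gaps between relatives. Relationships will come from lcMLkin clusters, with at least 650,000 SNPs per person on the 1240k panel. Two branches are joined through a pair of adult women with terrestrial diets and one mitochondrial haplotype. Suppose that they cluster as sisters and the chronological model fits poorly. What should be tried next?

Model answer. The model treats a classification drawn from one estimate as certain. If such an input is wrong, the strain appears elsewhere, and sound measurements get blamed.

Here the input is k0, the fraction of the genome sharing nothing by descent. An inflated value would turn mother and daughter into sisters, shift a branch by a generation, and make good dates resemble outliers. This misplacement can occur above 500,000 SNPs, and its cause is unknown.

Before redating anything, the team should examine where sharing lies. After separate GLIMPSE imputation, ancIBD segments over 12 cM should cover nearly all the autosomes for parent and child, against about three quarters for siblings. Mismatch rates in smoothed 1 Mb windows should stay near three quarters of the unrelated level for parent and child, but occupy three levels for siblings. Agreement between these checks overrides k0. Every first-degree link needs them before the model is rerun, including links that fit well.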